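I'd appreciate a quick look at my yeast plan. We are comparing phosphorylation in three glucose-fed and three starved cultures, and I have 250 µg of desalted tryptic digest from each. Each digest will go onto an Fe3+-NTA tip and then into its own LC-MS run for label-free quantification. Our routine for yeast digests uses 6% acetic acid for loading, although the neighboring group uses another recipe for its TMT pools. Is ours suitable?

Load your digests in the usual 6% acetic acid. The time to reconsider that buffer is when TMT is attached before enrichment, because tagged phosphopeptides can escape capture under conditions that hold untagged ones. Such samples are better loaded in 0.5% acetic acid at roughly ph 3, with their recovery measured on tagged material.

Your quantification is label-free, so the tips will see the same kind of peptides your routine was built for. Keep your normal input, washes and recovery expectations, and go ahead with all six cultures.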